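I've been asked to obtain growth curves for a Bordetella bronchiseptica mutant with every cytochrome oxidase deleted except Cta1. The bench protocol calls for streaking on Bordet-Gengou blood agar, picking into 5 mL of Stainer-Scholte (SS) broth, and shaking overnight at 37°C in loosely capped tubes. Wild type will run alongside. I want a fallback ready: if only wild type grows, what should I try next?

With a respiratory mutant my instinct is to adjust aeration, but the protocol also moves cells abruptly between two quite different environments. What cells can do today often depends on how they were kept yesterday. I remember that adult rat insulin-producing cells, held for a week without serum, can inexplicably stop dividing in response to glucocorticoids, so an active drug looks useless.

My equivalent of that week is the time on blood agar, and a clear tube would make a sufficient oxidase look useless. This particular strain does fail in SS broth when picked from blood agar, whereas colonies from SS agar grow about as fast as wild type. The extra plate separates the change of nutrients from the change to liquid, though why it works is unknown.

I'll therefore pour SS plates now, with 1.5% agar and the broth's supplement. After the mutant's 72 hours on blood agar, I'll restreak both strains, allow two to three days at 37°C, and start fresh broths from single colonies.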